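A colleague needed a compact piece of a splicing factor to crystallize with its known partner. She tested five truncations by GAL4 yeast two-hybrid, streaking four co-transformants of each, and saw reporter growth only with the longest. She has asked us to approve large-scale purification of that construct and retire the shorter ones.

Keep the shorter constructs for now. Genuine binders may activate reporters in just 5–20% of colonies, and at 10%, four picks miss about two times in three. How commonly this happens is unknown, so measure it here. Patch 100 colonies individually for each truncation and both empty-vector controls, without pooling, and record the fraction responding. Any truncation that exceeds background in two independent transformations remains a candidate, even if most patches stay blank. Confirm its binding by pull-down before choosing what to purify.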